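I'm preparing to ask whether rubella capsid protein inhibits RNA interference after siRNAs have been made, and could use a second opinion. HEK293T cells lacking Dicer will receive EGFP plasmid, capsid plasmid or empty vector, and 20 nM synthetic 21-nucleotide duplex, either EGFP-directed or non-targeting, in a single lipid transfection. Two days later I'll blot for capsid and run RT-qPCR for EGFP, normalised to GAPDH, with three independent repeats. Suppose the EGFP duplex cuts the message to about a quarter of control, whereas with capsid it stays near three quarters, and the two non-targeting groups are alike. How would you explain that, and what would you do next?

RT-qPCR reports the amount of EGFP template remaining, so the first question is whether its fall represents RNA interference. Transfected duplexes can lower expression through toxicity or innate sensing, which capsid might relieve. However, the non-targeting duplex carries the same lipid and RNA load, and capsid leaves that baseline unchanged. A nonspecific explanation would need a fourfold effect peculiar to the EGFP sequence, which is unlikely for a 21-nucleotide duplex at 20 nM. Such duplexes can load into mammalian Argonaute 2 without Dicer, so ordinary silencing is expected.

Residual plasmid DNA can also amplify and conceal knockdown. It would, however, have to rise from at most a quarter of the control signal to about half or more specifically with capsid, despite matched transfections. That is unlikely, and DNase treatment with a no-RT reaction settles it. A general increase in reporter expression or a shift in GAPDH should likewise have separated the non-targeting groups.

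The likeliest explanation is that capsid suppresses RNA interference downstream of siRNA production, reducing knockdown from about 75% to 25%. Binding of duplexes by this RNA-binding protein is a reasonable mechanism, although these data do not distinguish it from interference with loaded RISC. The next step is to immunoprecipitate capsid and Argonaute 2 and measure associated siRNA strands, alongside a binding assay with purified capsid and an RNA-binding-defective mutant in the reporter test. Duplex on capsid, less guide in Argonaute 2 and loss of suppression by the mutant would support sequestration, whereas normal loading would point to target recognition or cleavage.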